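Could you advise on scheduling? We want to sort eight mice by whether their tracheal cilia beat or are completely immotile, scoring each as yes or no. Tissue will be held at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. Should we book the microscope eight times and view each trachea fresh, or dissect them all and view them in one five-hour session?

A shared session gives your samples unequal waits, which can manufacture differences whenever living material changes on standing. It would matter if you were comparing rates. In this bath, tracheal frequency rises by about a third over six hours, for reasons still unknown, whereas without glucose it falls.

Your later samples may well beat faster, but a cilium at 30 Hz earns the same yes as one at 23 Hz. The drift cannot move a mouse between your categories. Nor should the wait stop normal beating, since these two salts and glucose sustain it for twelve hours without added calcium, magnesium or buffer.

Take the single session. Dissect into that solution, keep the tissue warm, and score the tracheas in whatever order is convenient.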